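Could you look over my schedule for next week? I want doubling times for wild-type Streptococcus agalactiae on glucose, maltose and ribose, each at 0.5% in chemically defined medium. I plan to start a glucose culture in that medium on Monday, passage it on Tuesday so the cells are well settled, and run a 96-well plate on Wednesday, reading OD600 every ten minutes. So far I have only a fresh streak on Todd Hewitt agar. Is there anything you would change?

Drop both defined-medium overnights. Even one can enrich mutants of FabT, the fatty acid synthesis repressor, so Wednesday's doubling times might partly belong to mutants, with different ones in each replicate.

On Tuesday, put three colonies into separate tubes of Todd Hewitt. On Wednesday, dilute into more Todd Hewitt, harvest at OD600 0.4, and freeze a pellet of each. Wash the remaining cells twice in sugar-free defined medium and start your three sugars, plus no-sugar wells, at 0.05.

The cells can settle in the plate. Skip their first doubling or two, fit the linear stretch of ln OD, and divide ln 2 by the slope. List lag separately. If ribose gives no steady slope, allow two or three preparatory doublings in defined medium that same day.

Then sequence fabT from the pellets and from whole endpoint cultures on each sugar, looking for double peaks or overlapping traces. Variants under roughly 15–20% can escape detection. This selection is documented for just one strain background and recipe, and its effect on sugar rankings is unknown, so your own traces matter.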